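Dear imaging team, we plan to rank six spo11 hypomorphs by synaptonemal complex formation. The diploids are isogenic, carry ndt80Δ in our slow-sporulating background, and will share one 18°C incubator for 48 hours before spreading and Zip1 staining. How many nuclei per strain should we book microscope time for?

Cold sensitivity is the usual worry with these alleles, but your shared incubator keeps temperature equal. What concerns us is that a triggered process gets one late reading, by which time early differences can have vanished. In mice given a toxic dose, heart injury markers can be normal again before illness appears, probably because leakage subsides and the blood clears.

Your long arrest likewise lets a defect fade, probably because weak Spo11 keeps making breaks. Some severe alleles go from rare partial synapsis to some complex in nearly every nucleus, while others barely improve. More counting would only make a distorted ranking more precise.

Please use NDT80 diploids, and book a pilot time course around 30 hours first. Harvest each strain when Red1-positive nuclei and synapsis peak. Then allow for at least 100 Red1-positive nuclei per sample, and report the fraction with two or more Zip1 lines.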